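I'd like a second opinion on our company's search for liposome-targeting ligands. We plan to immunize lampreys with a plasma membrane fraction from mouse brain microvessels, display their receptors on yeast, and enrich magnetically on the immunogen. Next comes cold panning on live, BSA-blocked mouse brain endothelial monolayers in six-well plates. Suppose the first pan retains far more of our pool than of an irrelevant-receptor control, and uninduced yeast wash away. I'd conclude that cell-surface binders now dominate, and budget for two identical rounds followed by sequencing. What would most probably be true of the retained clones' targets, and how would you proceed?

I start with what the controls establish. Poor retention of the irrelevant receptor argues against general yeast stickiness, and loss of uninduced yeast shows that binding requires display. BSA should make bare plastic a minor problem, and mouse material throughout removes any species mismatch. The binding is probably real, but neither control tells me where in the well the targets are.

What did the lampreys actually see? Brain microvessels are wrapped in basement membrane, so a plasma membrane fraction is likely to carry laminin, collagen IV, proteoglycans and other matrix material. Magnetic enrichment on that same fraction would preserve receptors against these. I would normally count on live cells to remove contaminant binders, and they should remove those against intracellular proteins. However, cultured endothelial cells deposit their own matrix, which becomes accessible at gaps and wherever cells retract during cold incubation and washing. Abundant, firmly anchored matrix is an excellent foothold for yeast displaying thousands of receptors, whereas a scarce membrane protein offers much less grip.

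Matrix binders would therefore pass every selection and both controls, and two identical rounds could enrich them further. Sequencing would reveal the winners without locating their targets. That matters for circulating liposomes, because basement membrane is largely hidden behind an intact blood-brain barrier.

My expectation is that many, probably most, retained clones recognise extracellular matrix rather than the cell surface, though I am surer of the bias than of its size. I would replace the identical rounds with subtractive ones, first incubating the pool on decellularised matrix from the same cultures and transferring only unbound yeast to live monolayers. Before paying for sequencing, I would screen individual clones on matrix alone versus intact, nonenzymatically detached cells, and advance those that prefer the cells.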